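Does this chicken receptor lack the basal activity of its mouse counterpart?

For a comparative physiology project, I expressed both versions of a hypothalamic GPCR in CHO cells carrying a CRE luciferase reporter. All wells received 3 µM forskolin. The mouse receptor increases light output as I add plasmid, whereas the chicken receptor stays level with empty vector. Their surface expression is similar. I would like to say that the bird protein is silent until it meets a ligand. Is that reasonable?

The bird protein might instead have just as much Gs activity, plus enough Gi activity to hide it. Luciferase reports only the balance, and equal expression cannot distinguish those explanations.

Establish your CHO cells' forskolin range, then titrate both species' receptors with no forskolin, a submaximal amount and a high amount. Normalize each to vector wells sharing its treatment, cell line and DNA total. A dual coupler may stimulate at the bottom of that range and suppress at the top. This behavior is only sparsely documented, so verify it by separating the pathways.

First, block Gi/o using pertussis toxin at submaximal forskolin. If the chicken curve now rises above treated vector, it probably had Gs activity all along. Second, look for suppression in a Gαs/olf knockout line compared with its parent, recalibrating forskolin because the response can shrink sharply. Run established constitutive Gs and Gi receptors alongside, and back up positives with G-protein BRET.

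Only consistently flat results justify saying that neither activity is detectable, and that would apply to your cultured cells.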